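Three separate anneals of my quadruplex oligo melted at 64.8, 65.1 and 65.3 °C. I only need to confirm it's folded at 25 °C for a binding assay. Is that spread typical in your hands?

Yes, a 0.5 °C range across separate anneals is normal, and good reproducibility for a melting experiment. Small differences in temperature readout and baseline choice can easily account for it. With a melting temperature of about 65 °C, your assay sits 40 degrees below the midpoint, so the oligo should be essentially fully folded, provided the curve has reached its low-temperature baseline by 25 °C.

That conclusion carries over as long as the assay buffer resembles the melting buffer, particularly in potassium concentration. If the assay uses much less potassium, or a labelled version of an oligo you melted unlabelled, run one melt under those conditions. Otherwise, you don't need more replicates.

If you followed the melt at 295 nm and absorbance fell on heating, you also have good evidence that the folded form is a quadruplex. A CD spectrum at 25 °C is only worth adding if that identity is unconfirmed or the topology matters to your binding partner.

Report the melting temperature as 65.1 ± 0.3 °C (mean ± SD, n = 3), along with the buffer and strand concentration. Keep the same annealing routine for the binding samples, since cooling rate can change the mix of conformations, and go ahead with the assay.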